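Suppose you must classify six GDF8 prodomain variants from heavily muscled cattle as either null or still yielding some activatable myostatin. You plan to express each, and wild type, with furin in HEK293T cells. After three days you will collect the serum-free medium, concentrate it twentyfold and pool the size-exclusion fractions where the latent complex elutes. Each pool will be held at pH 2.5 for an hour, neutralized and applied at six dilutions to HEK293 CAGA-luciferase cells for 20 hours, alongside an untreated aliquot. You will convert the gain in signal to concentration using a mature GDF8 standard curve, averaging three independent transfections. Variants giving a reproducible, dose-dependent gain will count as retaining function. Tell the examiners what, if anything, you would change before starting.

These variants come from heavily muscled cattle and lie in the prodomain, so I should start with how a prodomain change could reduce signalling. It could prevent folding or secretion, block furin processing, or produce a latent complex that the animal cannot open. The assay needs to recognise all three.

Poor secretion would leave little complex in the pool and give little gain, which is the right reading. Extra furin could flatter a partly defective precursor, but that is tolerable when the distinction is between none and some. But would a true null give no gain at all? The CAGA reporter also responds to TGF-beta and activins, and a size-exclusion pool of twentyfold concentrated medium will contain many host proteins. Any latent TGF-beta among them would be silent in the untreated aliquot, released by acid, dose-dependent and present in every transfection. It might be minor beside wild-type myostatin, but in a null it would be the whole signal and would meet my criterion for retained function.

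That establishes a risk. Whether these pools contain such activity, how much and from what source cannot be worked out from the protocol, so it has to be measured. The standard curve will not help, since it converts any signal into apparent GDF8.

I would tell the examiners that I will assay each activated pool with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11, and count only the blocked activity as retained function. I would confirm that this dose silences the mature standard, and carry empty-vector medium through identical purification and acid treatment to show what a null looks like. I am confident that the original criterion is unsafe, although the size of the background remains unknown.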